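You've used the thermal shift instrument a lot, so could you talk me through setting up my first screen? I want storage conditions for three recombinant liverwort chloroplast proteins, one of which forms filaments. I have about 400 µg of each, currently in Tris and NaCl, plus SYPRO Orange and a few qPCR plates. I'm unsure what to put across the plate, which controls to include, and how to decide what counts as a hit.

Screen pH against salt first, then additives. Use 20 µl wells containing 2 µg protein and 5× SYPRO Orange, heating from 20 to 95 °C at 1 °C per minute in a compatible channel, often ROX. Try a few wells first, increasing to 4 µg if the signal is weak.

Give each protein one plate, with 50 mM MES pH 6 and 6.5, HEPES 7 and 7.5, and Tris 8 and 8.5, each at 50, 150 and 400 mM NaCl. Triplicates use about 110 µg. Dilute your stock at least tenfold into the wells, then seal and spin. Include the current buffer as your reference, protein-free blanks and lysozyme as a positive control.

In the best buffer, try 10% glycerol, 0.5 mM TCEP, KCl instead of NaCl, and likely ligands. For the filament former, nucleotide and magnesium may raise the melting temperature by driving assembly, so favour conditions where it stays unassembled.

Call a hit a reproducible rise of at least 2 °C in the derivative peak, with a sharp transition and low starting fluorescence. High initial signal suggests aggregates or dye binding to filaments. If it persists, use nanoDSF or a solubility screen.

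Melting temperature only approximates storage stability, so test your best three conditions after a freeze and thaw and a week at 4 °C, checking soluble recovery and activity.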